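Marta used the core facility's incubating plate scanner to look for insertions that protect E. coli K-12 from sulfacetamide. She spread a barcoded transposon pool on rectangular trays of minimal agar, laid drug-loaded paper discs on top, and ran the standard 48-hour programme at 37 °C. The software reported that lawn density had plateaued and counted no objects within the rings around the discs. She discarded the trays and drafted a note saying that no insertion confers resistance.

The note should say "inconclusive", and the run needs repeating for at least seven days. Discs, transposons and a scanner leave the biology unchanged. Mutants that resist a sulfonamide may still grow very slowly near the drug, while the lawn finishes early because it sees so little. The plateau therefore says nothing about whether the rings are ready to count, and better imaging cannot substitute for the missing days.

Marta should use humidified trays, include parent-only trays for the whole run, and scan daily. The one-week guide comes from limited experience with one species and medium, so she should check it in her format. For each day, she should subtract the parent count inside the rings from the library count, then score once that excess has levelled off, following the trays for a week at minimum. The subtraction accounts for spontaneous mutants and fading inhibition.

She can then read the colonies' barcodes, keep genes seen in two or more separate colonies, and retest each mutant at 1:500 in its parent with equally long incubation. Insertions can also affect neighbouring genes, which limits gene assignments.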